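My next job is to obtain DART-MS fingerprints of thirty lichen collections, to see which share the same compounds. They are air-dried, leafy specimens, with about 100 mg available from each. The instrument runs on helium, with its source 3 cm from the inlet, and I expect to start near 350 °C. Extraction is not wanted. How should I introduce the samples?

These are delicate solids, and they will sit in a heated flow directly upstream of an opening. Anything that breaks off in that position can lodge inside and show up in subsequent measurements. Flakes of one lichen could lend their compounds to the next, making unlike collections seem similar.

Bare dried leaves in forceps can scorch and shed this way, so the problem reaches beyond powders. For lichens it is only my suspicion, but I will borrow the leaf method: 10 mg in the tip of a folded filter-paper cone, clamped shut on the gas axis for 30 s. The paper should keep the flakes and pass the analytes. Before committing all thirty, I will run one in triplicate between empty cones. I want its weakest target above a signal-to-noise ratio of 3, no visible debris or scorching, and no lichen ions in the final blank.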